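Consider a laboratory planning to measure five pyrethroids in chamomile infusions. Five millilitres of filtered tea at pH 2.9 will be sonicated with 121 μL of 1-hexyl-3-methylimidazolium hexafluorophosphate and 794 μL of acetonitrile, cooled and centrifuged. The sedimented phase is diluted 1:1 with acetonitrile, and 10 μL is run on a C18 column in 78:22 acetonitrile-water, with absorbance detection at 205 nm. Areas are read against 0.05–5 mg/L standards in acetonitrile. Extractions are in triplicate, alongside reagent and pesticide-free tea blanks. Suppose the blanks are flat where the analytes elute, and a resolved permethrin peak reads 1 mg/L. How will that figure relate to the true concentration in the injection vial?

Since our standards are in pure acetonitrile, we should consider whether co-extracted tea components could change the response to permethrin. Such suppression or enhancement is common in electrospray mass spectrometry, where compounds compete for ionisation. Here we are measuring absorbance, and in dilute solution each compound absorbs independently. To bias the area, a tea component would essentially have to elute with permethrin and absorb at 205 nm, in which case we would see it in the pesticide-free tea blank. That blank is flat, and the reagent blank likewise clears the ionic liquid. By the time permethrin reaches the detector, it is in the same mobile phase whether it came from a sample or a standard, so equal amounts give equal areas.

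Our peak is also resolved and well within the calibration range. Extraction recovery, enrichment and the 1:1 dilution enter only when we calculate back to the tea. We can therefore take the reading at face value: the vial contains about 1 mg/L permethrin, within ordinary injection and calibration error.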